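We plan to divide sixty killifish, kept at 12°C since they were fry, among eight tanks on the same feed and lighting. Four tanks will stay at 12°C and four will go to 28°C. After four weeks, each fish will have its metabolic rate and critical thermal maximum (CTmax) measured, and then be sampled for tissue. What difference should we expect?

With any fixed settling period, I ask what came before it, because animals bring earlier conditions into a standard test. For instance, C57BL/6J mice housed alone from a day before watching others learn a fear later freeze less during their own training, for unknown reasons.

The killifish version requires a warm spell ahead of a cold measurement. Warm acclimation and testing leave cold CTmax about 1°C higher and metabolism lower a month later, which distorts even a counterbalanced crossover. Your cold fish, however, have grown up at 12°C, and each animal gets one treatment. Only the warm group changes temperature, in the direction that leaves no detectable carryover.

Expect the warm group to have faster metabolism and a CTmax roughly 6°C higher. Keep your four weeks, and compare the groups as usual, with tanks as replicates.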